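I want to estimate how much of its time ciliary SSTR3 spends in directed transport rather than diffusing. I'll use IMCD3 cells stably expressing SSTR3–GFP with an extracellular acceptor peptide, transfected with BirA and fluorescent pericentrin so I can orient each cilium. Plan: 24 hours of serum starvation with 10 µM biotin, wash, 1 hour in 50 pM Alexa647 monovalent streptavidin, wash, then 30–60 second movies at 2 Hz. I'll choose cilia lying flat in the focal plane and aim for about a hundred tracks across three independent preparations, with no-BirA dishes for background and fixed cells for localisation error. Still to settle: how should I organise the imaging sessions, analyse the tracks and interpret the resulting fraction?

Following the receptor from labelling onwards, only biotinylated surface molecules get dye, and 50 pM should mark a sparse subset. Some will leave the cilium or bleach, so keep only spots within the GFP outline. Streptavidin could add drag or stick, but the membrane is roughly a hundred times more viscous than the medium, so the extra drag is slight and trivial for a motor. Monovalency prevents crosslinking, and stuck free label would appear in your no-BirA dishes. I wouldn't expect appreciable distortion.

The larger uncertainty comes when positions become classifications. Taking rough values of 0.25 µm²/s for diffusion and 0.6 µm/s for transport, a frame contains about 0.5 µm of random movement and 0.3 µm of directed movement. Runs lasting several seconds will stand out, while brief ones get missed and diffusion produces some false ones. You can calibrate both errors in the analysis.

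Your plan is sound. Image at 37 °C with fixed settings, staggering labelling so dishes wait equally long, and include both controls each session. Project positions onto the base-to-tip axis, then fit diffusive, anterograde, retrograde and stationary states, treating the ends separately. Run simulated tracks with your cilium lengths and localisation error through the same analysis, both with and without transport, to measure false and missed runs. Report corrected directed time over total tracked time, showing each preparation. I'd expect a minority, with diffusion dominating. It describes resolvable transport of tagged, unstimulated surface SSTR3, and could omit rides shorter than a few seconds.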